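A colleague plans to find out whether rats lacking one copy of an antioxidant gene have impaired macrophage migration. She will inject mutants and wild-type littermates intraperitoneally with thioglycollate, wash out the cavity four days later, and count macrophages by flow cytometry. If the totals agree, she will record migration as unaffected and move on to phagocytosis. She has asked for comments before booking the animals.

Matching totals would not justify that conclusion. Mice heterozygous for heme oxygenase-1 (HO-1) have normal day-4 counts, although their macrophages migrate less in transwells. They also show no clear fall in the count after lipopolysaccharide (LPS), which substantially lowers it in wild type. Whether counts conceal defects in rats is unsettled, so the mouse procedure is a starting point, with a transwell as the check.

On day 4, she should give animals of each genotype either LPS or PBS intraperitoneally, then lavage and count four hours later. Mice receive 1.25 µg in 250 µL, so she will need to find a dose that lowers the count in wild-type rats. She should test directly whether the size of the fall differs between genotypes.

However those counts turn out, she should load equal numbers of live, adherence-purified macrophages from animals given no LPS onto 5 µm transwells, with and without 10 ng/mL MCP-1 below, and count the undersides at 18 hours. I recommend booking enough rats for both additions.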